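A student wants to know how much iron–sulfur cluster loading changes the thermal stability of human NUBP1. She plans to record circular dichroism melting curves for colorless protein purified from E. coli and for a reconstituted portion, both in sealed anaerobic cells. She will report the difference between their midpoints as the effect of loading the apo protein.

**1. Why might her subtraction answer the wrong question?**

Colorless NUBP1 can already be entirely dimeric. After strong chelation it is a monomer, which dimerizes when cluster binds. Starting from the purified dimer would leave out whatever that association contributes to stability.

**2. How should she establish her baseline?**

She should hold protein overnight at room temperature in 100 mM pyridine-2,6-dicarboxylic acid and 25 mM MOPS, ph 7.0. Gel filtration in 5 mM DTT should compare it, at equal concentration, with untreated protein, an ionic-strength-matched mock and a folded mutant lacking both C-terminal cysteines. Monomer in just the chelated and mutant samples identifies her working apo form.

**3. Which samples should she melt?**

She should remove the chelator and reconstitute part of that preparation, confirming that dimerization fails without sulfide or with the mutant. Only a little over half will dimerize, and bridging cluster decays over hours, so size, iron and sulfide need measuring just before the melt. She should compare chelated monomer with this fresh material in matched buffer and report the shift as that of a loaded mixture.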